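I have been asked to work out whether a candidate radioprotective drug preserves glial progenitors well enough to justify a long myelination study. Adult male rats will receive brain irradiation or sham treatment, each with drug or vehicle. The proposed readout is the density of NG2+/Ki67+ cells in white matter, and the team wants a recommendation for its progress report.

My recommendation depends on what those cells are. Dividing microglia in such rats can stain for NG2, and most keep their branches. A drug that merely altered microglial division might therefore seem to act on oligodendrocyte precursors.

I need Ki67, NG2 and Iba1 together on a few brains from each arm, with single-stain and no-NG2-primary controls. From confocal stacks I will get c, the share of NG2+/Ki67+ cells whose nucleus lies within Iba1+ cytoplasm. If it is appreciable anywhere, I will start by excluding those cells and checking the split against PDGFRα. Each irradiated-to-sham ratio then gets multiplied by (1 − c_treated)/(1 − c_sham).

Should a drug difference remain, the team could safely write, "The drug changed the density of dividing presumptive precursors, defined as Ki67+/NG2+/Iba1−." Claiming progenitor protection from two markers would overreach. So would "microglia expressed NG2": some likely do, but neighboring processes, engulfed protein or nonspecific staining could give that picture.

I will hold the recommendation until I have c for all four arms.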